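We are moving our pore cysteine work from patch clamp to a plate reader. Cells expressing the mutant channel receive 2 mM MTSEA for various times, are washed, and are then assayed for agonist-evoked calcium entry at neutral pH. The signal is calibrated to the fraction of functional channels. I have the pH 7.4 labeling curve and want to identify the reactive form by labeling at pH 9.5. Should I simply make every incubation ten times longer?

Keep your early time points, add later ones, and include 0.1 mM wells at both pH values. Whatever the readout, millimolar labeling may be almost saturated, apparently limited by the channel slowly uncovering its cysteine. A tenfold loss of active reagent might merely double the time needed, and increased thiolate need not shorten it.

Extract each condition's time constant and fit τ = a + b/C, letting a vary. Try charged and neutral concentrations as C, favoring whichever aligns all conditions with positive slope. Saturation is not established for most sites, so set incubation times from your own fit.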